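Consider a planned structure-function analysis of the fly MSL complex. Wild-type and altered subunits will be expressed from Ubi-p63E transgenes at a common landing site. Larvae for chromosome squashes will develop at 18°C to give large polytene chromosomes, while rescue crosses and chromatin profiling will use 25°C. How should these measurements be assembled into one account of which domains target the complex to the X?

The squashes come from a different incubator than everything else, and identical genotypes need not contain identical amounts of protein. In adult msl-1-null females, wild-type MSL1 and MSL2-FLAG co-expressed from Ubi-p63E at 86Fb are both more plentiful at 18°C than at 25°C. Experience with GAL4/UAS would predict the opposite.

Each readout arises from what a subunit can do and from how much of it and its partners is present. Several readouts therefore describe the same complex only if the amounts are comparable. The procedure follows from that requirement.

1. Amount depends on gene copies and can depend on temperature. Give each mutant a control with the same copy number, reared in the same incubator.
2. To isolate temperature, parentage must stay fixed. Distribute the offspring of a single cross between 18°C and 25°C.
3. The increase in adult females isn't established for glands, males or altered subunits, and neither is equality. Sample the actual assay tissue, including third-instar salivary glands for squashes, at matching sex and stage.
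4. Band intensity reflects amount, loading and detection. Put both samples on one gel at 1, 1/2, 1/4 and 1/8 loads, and stain for total protein. If a load x of cold extract matches a load y of warm extract, then cold level × x = warm level × y, so the cold-to-warm ratio is y/x.
5. A complex needs its other members, so probe for partners as well as the transgenic subunit.
6. Vials vary, so confirm any difference with a separate rearing.

Ratios close to one satisfy the requirement, and the two-temperature design needs no dosage adjustment. With a confirmed difference in either direction, the first remedy to try is a common temperature for the assays being combined. Keep the squashes apart from the rescue and profiling data until the central finding holds under that shared condition.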